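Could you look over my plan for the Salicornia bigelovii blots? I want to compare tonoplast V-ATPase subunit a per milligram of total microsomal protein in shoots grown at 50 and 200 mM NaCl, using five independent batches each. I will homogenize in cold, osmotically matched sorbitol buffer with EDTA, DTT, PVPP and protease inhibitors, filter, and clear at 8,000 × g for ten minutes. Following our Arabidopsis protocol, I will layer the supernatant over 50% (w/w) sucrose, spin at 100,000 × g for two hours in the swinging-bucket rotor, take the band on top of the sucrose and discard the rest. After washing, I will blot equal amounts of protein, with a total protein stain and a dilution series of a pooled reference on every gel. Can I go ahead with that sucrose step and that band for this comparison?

What matters for that spin is whether any membrane you care about is dense enough to sink through the sucrose. At 50% by weight, your cushion has a density of about 1.23 g/mL. Tonoplast vesicles usually sit near 1.10 to 1.13, and plasma membrane, Golgi and most endoplasmic reticulum are also lighter than the cushion. They should all travel down through the sorbitol buffer and stop at the interface, so the band should be a broad microsomal fraction, which is what your denominator calls for.

Borrowing an Arabidopsis protocol for a halophyte does raise the possibility that the membranes differ in density, or that salt treatment shifts them. That would worry me if you were collecting from a lighter sucrose step chosen to separate tonoplast from other membranes, because a small shift could change recovery between treatments. Here the margin is wide, and it is very unlikely that growth at 200 mM NaCl would make tonoplast dense enough to pass through. Salt released from the succulent tissue should likewise add far too little density to keep vesicles floating in the upper layer.

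Then think about what you throw away. The upper layer holds soluble proteins, including any V1 heads that have come off the pump. That could complicate a blot for the catalytic subunit A, but your subunit a is embedded in the membrane sector and should stay with the vesicles. The pellet should be mostly dense material such as residual starch. Some membrane will be lost in the clearing spin, as in any microsomal preparation, but ten minutes at 8,000 × g should leave most tonoplast vesicles suspended.

Your buffer already guards against proteolysis, oxidation and phenolics, and washing reduces soluble protein carried into the band. The total protein stain checks loading, while the pooled dilution series shows whether the signal is in range and connects the gels. Five independent batches give you proper biological replication.

I am confident the cushion suits this comparison. Go ahead with that sucrose step and take the band as you planned.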